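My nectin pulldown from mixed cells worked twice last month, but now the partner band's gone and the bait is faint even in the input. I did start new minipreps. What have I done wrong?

Probably nothing in the pulldown itself. Faint bait in the input points to poor expression, and the partner may simply have dropped below detection. The new minipreps are the main suspect.

- The DNA may be dirty or more dilute than it reads. Endotoxin and salt reduce transfection, and RNA inflates the A260. Compare old and new preps on a gel, and make an endotoxin-free midiprep if in doubt.
- You may have picked a wrong or rearranged clone. Digest or sequence both plasmids, and retransform from the original stock if either is off.
- The cells or transfection reagent may have deteriorated. Test for mycoplasma, thaw an early vial and transfect at 70 to 80% confluence with fresh reagent.

The quickest test is to transfect old and new DNA side by side, each with a little GFP plasmid, plus a GFP-only well. Blot at 24 to 48 hours alongside last month's lysate, if you have any. If only the old DNA works, it's the preps. Poor GFP everywhere implicates the cells or reagent, while a newly faint signal from the old lysate suggests the antibody or transfer.

Check the partner's input too, since its prep may have the same problem. Once both express well, repeat the pulldown with the mixed cells confluent, and save glycerol stocks of the good clones.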